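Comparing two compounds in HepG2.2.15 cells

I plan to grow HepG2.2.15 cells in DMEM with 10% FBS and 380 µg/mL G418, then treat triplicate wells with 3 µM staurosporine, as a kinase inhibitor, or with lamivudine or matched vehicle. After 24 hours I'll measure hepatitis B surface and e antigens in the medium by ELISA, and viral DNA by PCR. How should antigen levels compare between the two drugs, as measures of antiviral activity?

Lamivudine blocks reverse transcription of the viral pregenomic RNA. HepG2.2.15 cells make surface and e antigens mainly from integrated viral DNA, which doesn't require that step, so both should stay near vehicle levels. Even secreted viral DNA may fall only modestly in 24 hours, with a clear reduction taking several days.

Staurosporine at 3 µM inhibits many kinases and is a strong inducer of apoptosis. By 24 hours, many cells will be dying or detached, and antigen secretion will probably fall for that reason. Dying cells can also release viral material and integrated viral sequences, confusing the PCR. Matched vehicle wells cannot correct for this. You would need a staurosporine dilution series with parallel viability measurements, interpreting only nontoxic doses, and roughly six to nine days of lamivudine treatment with viral DNA as the readout.

Expect lower antigen levels with staurosporine and little change with lamivudine. That ranking would reflect toxicity and would not measure antiviral activity, since the effective antiviral would look inactive.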